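Coordinate jitter heavy enough to make plant point clouds look unrealistic can improve organ segmentation, so rejecting jitter settings by appearance is unsafe. For a network trained on a small set of young tomato plants with colour and normals, jitter with a standard deviation of up to 1% of plant height does almost nothing. Jitter of 4-11% raises F1 for stems and leaf stalks by about 0.15 over no augmentation, even though by 5% most organs cannot be distinguished from point positions alone.

Extend the search well beyond realistic sensor noise. Centre each cloud, scale its height to run from 0 to 1, and add independent Gaussian noise to each training point's coordinates. Compare no jitter with σ = 0.005, 0.01 to 0.09 in steps of 0.01, and 0.11. Average five runs per setting and select on stem F1 using validation plants kept separate from your test plants. Expect a broad plateau from about 0.04, with 0.08 a reasonable starting value.

Also try drawing a fresh subsample of points every batch, or rotating whole plants about the vertical axis. In these tomato clouds, each alone gives roughly two thirds of the gain from heavy jitter, without distorting organs or needing extra labels.

Heavy jitter largely prevents overfitting in this setting. One possible explanation is that unreliable positions push the network towards other features, such as colour. Alternatively, jitter may simply regularise a network overtrained on fixed points, in which case it might add little once resampling or early stopping is in place. Selecting on validation plants works whichever explanation is right.

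If your pipeline differs, keep your usual resampling and early stopping switched on and compare σ = 0, 0.01 and 0.08 over several seeds. If 0.08 wins by more than the spread between seeds, refine around it and confirm on untouched plants; otherwise try 0.02-0.04, and keep jitter light if that also fails.

The benefit holds for a two-level PointNet++ on tomato plants in their second or third week, scanned with a 15-camera silhouette system that supplies 45 colour channels. It is untested with coordinates alone, ordinary three-channel colour, other species, scanners or networks, larger datasets, combined augmentations, or σ above 0.11. In those cases, treat heavy jitter as a candidate without counting on the same gain.

By default, include jitter of 4-11% of plant height in your search, and choose the level by validation F1, however unrealistic the training plants look.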